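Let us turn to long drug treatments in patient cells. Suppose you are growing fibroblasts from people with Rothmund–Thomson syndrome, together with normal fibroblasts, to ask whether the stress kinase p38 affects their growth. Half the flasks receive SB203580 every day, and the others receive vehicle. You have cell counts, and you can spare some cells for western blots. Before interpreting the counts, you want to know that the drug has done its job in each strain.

The blot to run is total MK2. Remember the order of the pathway: p38 phosphorylates MK2, and MK2 then phosphorylates HSP27. People commonly measure that last event, at serine 82, but other kinases can reach the same site. In Rothmund–Thomson fibroblasts, phospho-HSP27 can look untouched after MK2 activation has gone. Your normal cells will give no warning, because their band falls as expected. Phospho-p38 will not help either. The drug blocks what p38 does, and phosphorylation of p38 itself may even rise.

First, harvest vehicle and drug cultures of every strain while they are young and cycling, since senescence can push p38 activation in either direction.

Second, run each pair on a gel that separates well at 45 to 50 kilodaltons, with a loading control that migrates elsewhere, and probe for total MK2.

Third, find the doublet in the vehicle lane. Its slower band is phosphorylated, activated MK2. If there is no doublet, you cannot draw a conclusion. Cells given 30 micromolar anisomycin for 45 minutes will show where the shifted band runs, and phosphatase treatment will distinguish it from an isoform.

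Fourth, and most important, read the drug lane. Success means that the upper band has gone while the lower one remains. You may calculate upper divided by the sum of upper and lower, but there is no validated cutoff. If the upper band survives, check your drug and dosing.

Finally, use any remaining lysate for phosphorylated and total HSP27. Trust that readout only in strains where it follows MK2 on your schedule, and never raise the dose just to erase it.

I should add that this pattern rests on qualitative blots of very few strains. Its mechanism is unknown, and we cannot firmly blame RECQL4 deficiency or assume it in other disorders. That is why you check each strain yourself.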